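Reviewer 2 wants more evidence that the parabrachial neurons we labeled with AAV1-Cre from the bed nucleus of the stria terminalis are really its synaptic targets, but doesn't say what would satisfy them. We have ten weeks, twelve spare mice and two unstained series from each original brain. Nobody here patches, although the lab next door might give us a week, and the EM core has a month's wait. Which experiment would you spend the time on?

I'd use the neighbors' week for ChR2-assisted slice recording. The parabrachial nucleus projects back to the BNST, and AAV1 also travels retrogradely, so the reviewer probably suspects that your cells are inputs. Labeling can be mainly anterograde despite a strong return projection, but this may not hold in your pathway, so check direction too.

1. Book the rig for weeks six to seven and inject eight mice now, repeating your original labeling with a red reporter and adding Cre-independent ChR2-EYFP in BNST. Keep four in reserve.
2. Aim for 15 to 20 labeled cells across at least four mice, plus unlabeled neighbors. Much of this projection is GABAergic, so record near 0 mV as well as at −70 mV with a cesium internal.
3. Show that responses persist in 1 µM TTX plus 100 µM 4-AP and disappear with gabazine or NBQX. Blockade also excludes direct photocurrent.
4. Meanwhile, inject CTB alongside AAV1-Cre in two or three reserve mice to estimate how many labeled cells project back.
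5. Map labeled cells in your spare series by subnucleus. Matching the EYFP terminals supports transsynaptic spread, while matching the CTB cells suggests retrograde uptake. If those two patterns coincide, this test is uninformative.

If the rig falls through, express tagged synaptophysin in BNST and quantify boutons apposed to gephyrin on labeled cells, deciding by week four to allow for expression. I'd skip EM because it would sample too few cells in the time. Either way, acknowledge in the paper that connectivity alone doesn't prove which route the virus took.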